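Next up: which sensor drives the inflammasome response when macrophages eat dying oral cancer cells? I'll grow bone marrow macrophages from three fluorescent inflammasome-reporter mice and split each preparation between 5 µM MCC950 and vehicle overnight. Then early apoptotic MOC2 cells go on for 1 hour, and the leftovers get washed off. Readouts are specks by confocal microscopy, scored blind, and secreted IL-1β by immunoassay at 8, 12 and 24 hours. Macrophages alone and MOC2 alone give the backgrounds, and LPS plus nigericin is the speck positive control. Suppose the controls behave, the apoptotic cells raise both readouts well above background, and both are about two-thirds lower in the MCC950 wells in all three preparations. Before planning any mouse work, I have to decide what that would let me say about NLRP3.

Could MCC950 simply make the macrophages eat less? I would need uptake to fall by roughly two-thirds to explain the whole result. MCC950 binds the NLRP3 NACHT domain, and I see no established route from that to blocked engulfment at 5 µM, a customary and reasonably selective dose. Its solvent is matched by the vehicle, so this seems unlikely.

I also wonder about the wash, which removes free inhibitor along with the leftover cells. Unless I replace the drug, inhibition could fade over 24 hours. That would understate the NLRP3 contribution, though, and could not create the reduction.

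Finally, fluorescent ASC can aggregate spontaneously, and tumour cells could contribute cytokine. My two background controls address these possibilities, and the matching fall in specks and secreted IL-1β points to a real change in inflammasome assembly.

I could therefore say that most of the response in these cultured macrophages, about two-thirds, is MCC950-sensitive and very likely NLRP3-dependent. I couldn't assign the remainder to another sensor, since inhibition may be incomplete. That is enough to justify planning mouse work, with MCC950 maintained after the wash in future cultures and Nlrp3-deficient macrophages as the natural confirmation.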